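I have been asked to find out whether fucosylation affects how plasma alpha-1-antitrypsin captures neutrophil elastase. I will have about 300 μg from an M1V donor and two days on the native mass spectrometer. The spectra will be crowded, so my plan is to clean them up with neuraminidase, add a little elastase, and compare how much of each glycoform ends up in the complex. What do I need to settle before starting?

I must keep some protein undigested. Monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and neuraminidase treatment erases that difference while leaving the fucose attached. My cleaned-up spectra alone would miss it.

I'll give untreated and digested portions the same substoichiometric elastase dose. For peaks differing only by one fucose (146 Da), I'll calculate complex over free inhibitor intensity, then divide the fucosylated ratio by the non-fucosylated one. Independent repeats will give me the scatter. If the portions disagree beyond that, I'll judge native binding from the untreated one.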